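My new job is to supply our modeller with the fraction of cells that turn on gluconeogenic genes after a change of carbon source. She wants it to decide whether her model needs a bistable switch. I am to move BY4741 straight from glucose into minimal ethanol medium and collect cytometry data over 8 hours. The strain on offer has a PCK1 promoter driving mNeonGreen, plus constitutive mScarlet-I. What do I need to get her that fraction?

Her choice of model rests on the shape of my distribution, so any spread added by the readout could end up as a feedback loop in her equations. This shift adds just such a spread. Even constitutively made mNeonGreen goes dim to differing degrees, while mScarlet-I keeps its signal. With green/red, I could count cells as off when their promoter is on. Exchanging the colours would give me falsely high cells instead.

So I need PCK1 driving mScarlet-I, and I must retest it under a known derepressing condition, because a new fluorophore can alter performance. Size tracks constitutive expression, so my value for each single cell will be red height divided by forward-scatter height. Others have worked this way, though without measuring its accuracy against the ratio.

First I'll shift three cultures with both colours under matching constitutive promoters, alongside identically washed glucose controls, and examine them at 0, 4 and 8 hours. If red comes uncoupled from size, I won't give her a fraction from either readout. If it stays coupled, I'll calculate the fraction from red/FSC-H and send the full distributions with it.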